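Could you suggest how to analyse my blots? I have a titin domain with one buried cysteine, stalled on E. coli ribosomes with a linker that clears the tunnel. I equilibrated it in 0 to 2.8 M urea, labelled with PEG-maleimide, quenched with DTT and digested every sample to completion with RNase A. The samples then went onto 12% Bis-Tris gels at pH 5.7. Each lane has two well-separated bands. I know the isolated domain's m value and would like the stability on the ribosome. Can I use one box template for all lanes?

Your two bands arise because unfolding exposes the cysteine, and chains that pick up PEG run more slowly. When such chains are loaded as peptidyl-tRNA, earlier incubation at intermediate urea concentrations can also speed their migration, so boxes must follow each band. You removed the tRNA with RNase A before loading, which removes that effect. Your single template is therefore fine, and no further mobility controls are needed.

Set one row of boxes on the free chain and one on its PEG adduct. Use an exposure in the linear range, subtract background and compute f = labelled/(labelled + unlabelled). Because digestion followed the quench, this fraction still describes the chain as it was on the ribosome.

Fit f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT], a is the folded baseline and b the amplitude. Hold m at your isolated-domain value, stating that assumption, and report mC as the unfolding free energy. Keep all your points, since they lie below the roughly 3 M limit set by ribosome dissociation.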